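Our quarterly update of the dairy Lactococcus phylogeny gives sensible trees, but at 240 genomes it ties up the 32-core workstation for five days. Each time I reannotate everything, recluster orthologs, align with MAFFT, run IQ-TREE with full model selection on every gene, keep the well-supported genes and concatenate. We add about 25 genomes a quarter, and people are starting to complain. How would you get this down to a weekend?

I'd make the update incremental and drop full model selection on every gene, which is probably your biggest cost. Last quarter's log timestamps will confirm that.

Freeze your current marker set and build an HMM for each locus. Each quarter, quality-check and annotate only the 25 new genomes, using the same software and database versions. Extract their markers with hmmsearch, flag duplicates, and add them to the saved alignments with mafft --add. Accept loci present in at least 95% of genomes so that one poor assembly can't shrink the set.

You can then skip gene trees and run a single concatenated analysis. For nucleotides, use -m GTR+F+G4 -B 1000 -T AUTO, or reuse your saved partitions and models. That should fit within a weekend. If it doesn't, keep one representative per cluster of near-identical strains, which are common in dairy collections.

When you do need gene trees, run 32 single-threaded jobs side by side, because short alignments use multiple cores poorly. Use -fast -alrt 1000, and fix the model or restrict the search with -mset HKY,GTR. Switching to FastTree would mean recalibrating your support cutoff against IQ-TREE, because its supports tend to run higher and can let weak genes through. If people only need to know where new isolates fall, placement with EPA-ng is faster still.

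Recluster and reselect markers yearly, or when you add a new species. Before switching, try the shortcut on last quarter's additions and check that it recovers the same well-supported clades.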